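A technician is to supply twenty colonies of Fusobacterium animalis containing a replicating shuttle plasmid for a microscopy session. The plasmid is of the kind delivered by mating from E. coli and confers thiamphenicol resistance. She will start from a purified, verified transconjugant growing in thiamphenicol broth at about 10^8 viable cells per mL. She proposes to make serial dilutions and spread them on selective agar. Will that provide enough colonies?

**Question 1. When are plasmid-bearing F. animalis colonies hard to obtain?**

They are scarce when the plasmid must first cross from E. coli. Untreated recipients yield 10^-8 to 10^-7 transconjugants per cell, so such matings need large cultures. By default, the recipient also gets 15 minutes in 12% ethanol and a wash, which raises the per-recipient figure about fourfold in strain 7_1. A 42°C heat shock gives no significant gain.

**Question 2. Does that difficulty affect this technician?**

It does not. Her culture descends from a verified transconjugant and is growing under selection, so its cells already hold the plasmid and pass it on by division. No transfer has to occur. However ethanol acts during a mating, there is no mating here for it to improve.

**Question 3. What should she plate?**

Ordinary viable-count arithmetic applies. A 10^-5 dilution contains about 1,000 cells per mL, so 100 µL gives roughly 100 colonies. She should spread that volume on thiamphenicol agar, incubate it anaerobically at 37°C, and pick twenty colonies for the microscope.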